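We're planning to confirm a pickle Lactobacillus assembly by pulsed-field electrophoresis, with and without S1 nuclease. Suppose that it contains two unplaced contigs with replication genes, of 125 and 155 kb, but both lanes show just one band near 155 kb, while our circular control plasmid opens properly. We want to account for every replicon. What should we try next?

Inactive S1 would be the natural suspect, but your control would exclude that.

I'd question the expectation that each molecule gets its own band. Things of similar bulk merge into one signal, as when heavy-chain dimers hide among correctly paired antibody Fab fragments and the preparation looks uniform.

Your larger contig could be a circle that stays in the untreated well. The smaller could be a linear plasmid that really runs near 155 kb, since these can assemble short. S1 would superimpose them, and you might discard a real replicon as an assembly error.

Treat that band as at least one plasmid. Make a Southern probe unique to each contig and blot both lanes without trimming off the wells. If I'm right, one should mark both bands, while the other shifts from well to band. Some circles band untreated, so also cut each candidate once, far from its contig ends: a circle stays full length, while a linear plasmid splits in two.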